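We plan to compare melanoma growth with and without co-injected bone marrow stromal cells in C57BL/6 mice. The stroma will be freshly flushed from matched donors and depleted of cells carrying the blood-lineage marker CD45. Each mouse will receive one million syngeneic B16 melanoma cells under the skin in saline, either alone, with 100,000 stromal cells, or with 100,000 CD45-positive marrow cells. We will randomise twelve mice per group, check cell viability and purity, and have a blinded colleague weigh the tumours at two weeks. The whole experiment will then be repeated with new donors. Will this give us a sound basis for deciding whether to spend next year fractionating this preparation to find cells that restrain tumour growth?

What will actually be in the syringe after CD45 depletion? Freshly flushed marrow contains very few true stromal cells, and maturing erythroid cells carry little or no CD45. The preparation will probably be mostly erythroid, even with excellent depletion. That would undermine a claim that stroma restrains melanoma. But the decision is whether this preparation contains activity worth fractionating, and for that the active cell need not be known. An erythroid effect would be found by the same fractionation.

Could a rare active population be missed? If it made up one percent, each mouse would receive 1,000 such cells against a million melanoma cells, so a negative result could not clear every marrow cell type. It would still show that this preparation, at this dose, offers no strong activity to follow through successive fractions, which is a fair reason to withhold a year of work.

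Might any added cells shrink tumours through crowding or rejection? The addition raises cell number by only a tenth, and the CD45-positive arm matches it. Matched donors remove foreign tissue antigens as an explanation, and viability checks guard against comparing live cells with debris. The melanoma-only arm distinguishes real restraint from growth promotion by the CD45-positive cells.

Are twelve mice enough for a variable tumour like B16? If weights vary by about forty percent of the mean, the standard error of a difference is about sixteen percent. A halving would then be about three standard errors and would usually be detected, whereas a subtle effect might not. A large effect is what fractionation needs anyway. Randomisation, blinded weighing and repetition with new donors make a chance or biased positive unlikely.

Yes, I am reasonably sure this gives a sound basis for the decision, because it tests the very material that would be fractionated. The experiment can proceed as designed.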